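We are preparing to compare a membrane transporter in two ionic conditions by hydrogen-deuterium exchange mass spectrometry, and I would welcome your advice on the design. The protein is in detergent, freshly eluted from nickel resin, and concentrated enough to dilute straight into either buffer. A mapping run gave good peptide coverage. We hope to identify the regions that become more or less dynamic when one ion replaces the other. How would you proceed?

Add a thorough buffer exchange before labeling. Direct dilution carries imidazole from the elution into both samples, and identical concentrations can have unequal effects on different conformations. With the serotonin transporter, for instance, it can make TM10 and the TM12/C-terminal region exchange more in potassium while hardly changing them in sodium. The result resembles ion-induced flexibility. How widely this occurs is unknown, and no safe concentration is established.

Dialyze or gel-filter a portion into each target buffer, keeping the detergent and lipids the same. Check ligand binding, then run your time course and compare uptake against replicate error.

If you would rather dilute routinely, validate that shortcut first. Divide the eluate's imidazole concentration by the cumulative dilution at equilibration and at labeling, and do likewise for its sodium. Add those imidazole levels back to exchanged protein at matched pH, and measure both ions with and without it. Dilution is reasonable if neither state responds. Otherwise, keep the exchange step and base your claims about the ions on the imidazole-free pair.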